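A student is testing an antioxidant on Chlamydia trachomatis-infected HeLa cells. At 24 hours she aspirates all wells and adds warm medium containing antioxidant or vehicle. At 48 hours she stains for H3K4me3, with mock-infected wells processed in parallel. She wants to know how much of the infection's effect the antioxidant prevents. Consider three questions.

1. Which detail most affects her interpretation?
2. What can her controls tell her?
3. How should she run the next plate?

1. Every well received new medium at 24 hours. That step alone prevents some of the hypermethylation that infection would produce by 48 hours.
2. They support a fair test of antioxidant against vehicle, but on a reduced signal. Since all were refed, none shows the infection's full effect.
3. She should stir antioxidant or vehicle into about 100 µL of each well's own medium and return it. She should also keep untouched infected and mock wells, and confirm that vehicle wells match them before calculating how much the antioxidant prevents.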